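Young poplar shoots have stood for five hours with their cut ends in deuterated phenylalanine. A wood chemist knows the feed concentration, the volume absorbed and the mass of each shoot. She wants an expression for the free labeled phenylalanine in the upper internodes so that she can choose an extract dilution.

Let sap flow at rate Q with label concentration C, while tissue clears a volume k per unit length and time. At steady state, Q dC/dx = −kC, so C(x) = C(0)exp(−kx/Q). Supply therefore falls with height, even where native pools are uniform.

Uptake minus assumed consumption ignores this capture, and feeding may itself increase consumption. In Arabidopsis, expect roughly 20–30 times less free label above the basal 2 cm. Poplar may differ, so assay consecutive 2 cm segments, starting with undiluted upper extracts, and choose dilutions from those readings.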